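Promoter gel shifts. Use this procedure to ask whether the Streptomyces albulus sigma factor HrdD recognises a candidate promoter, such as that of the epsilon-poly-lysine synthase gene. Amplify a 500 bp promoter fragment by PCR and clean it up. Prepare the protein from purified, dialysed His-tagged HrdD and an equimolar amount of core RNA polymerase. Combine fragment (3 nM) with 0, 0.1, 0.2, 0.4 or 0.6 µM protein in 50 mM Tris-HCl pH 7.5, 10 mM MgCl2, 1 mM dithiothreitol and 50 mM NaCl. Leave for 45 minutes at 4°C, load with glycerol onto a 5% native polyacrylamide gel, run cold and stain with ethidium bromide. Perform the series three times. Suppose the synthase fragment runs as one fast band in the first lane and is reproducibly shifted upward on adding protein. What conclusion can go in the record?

The difficulty is what else in this mixture can shift DNA. Your protein is roughly 30 to 200 times in excess over the fragment, in low salt, with no competitor DNA or heparin. HrdD alone might stick nonspecifically, although free sigma factors of this family generally bind DNA poorly. Core RNA polymerase is the much larger concern, because it binds DNA and fragment ends tightly without needing a promoter. At 0.1–0.6 µM, even a modest fraction of free core could shift all 3 nM of the fragment, and holoenzyme also binds nonspecifically. Incubation at 4°C disfavours the stable open complexes that best distinguish promoters. An unrelated 500 bp fragment would therefore probably shift too, and just as reproducibly.

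The record can say only that the HrdD plus core preparation binds this fragment under noncompetitive conditions. It cannot say that HrdD recognises the promoter. To test that, compare core alone, HrdD alone and holoenzyme on the promoter and on a matched nonpromoter or promoter-mutant fragment, forming complexes at about 30°C and challenging with heparin. A resistant shift requiring both HrdD and the intact promoter would support recognition, as would an HrdD-dependent run-off transcript of the expected length.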